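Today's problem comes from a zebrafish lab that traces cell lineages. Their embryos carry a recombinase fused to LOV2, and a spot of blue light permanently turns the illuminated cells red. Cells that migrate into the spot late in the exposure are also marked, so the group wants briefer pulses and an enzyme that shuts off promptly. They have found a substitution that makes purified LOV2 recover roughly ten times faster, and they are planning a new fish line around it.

Before raising those fish, they should expect red cells in embryos that never saw light. Recovery mutations, whether fast or slow, often damage the switch in a fusion, perhaps because the same residues help hold the dark fold together. Excision is permanent, so even a trickle of activity accumulates from the moment the enzyme is made.

I would have them build several candidates and test each beside the parent, lit and unlit, at identical ages and temperatures. They should report the dark fraction by itself, then calculate induction as (light − dark)/(ceiling − dark), where the ceiling is the highest conversion they can measure in that reporter. Leaky and unresponsive candidates go no further.

Next, they should pulse the survivors. A faster switch trails the parent when dark gaps are long and catches up when they are short, whereas a weakened enzyme stays behind. Tenfold in the purified domain might become only twofold here.

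The evidence for this is narrow, and labs disagree, so let the unlit embryos settle it for this construct.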